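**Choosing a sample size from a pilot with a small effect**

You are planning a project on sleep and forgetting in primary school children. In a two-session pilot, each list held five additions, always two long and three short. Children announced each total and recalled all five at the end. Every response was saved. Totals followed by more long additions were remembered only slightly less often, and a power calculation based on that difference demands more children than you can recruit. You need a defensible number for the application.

The pilot effect is probably too small because it mixes two influences. Children remember a total less well when it came from a multi-step addition, even though holding it begins only after the calculation. With exactly two long additions per list, any total followed by both must come from a short one. The easier totals thus wait longest.

The shortfall is roughly the long-addition cost times the difference between delay conditions in their share of long-addition totals. If those shares differ by half, about half the cost is subtracted from your forgetting effect.

1. Rescore recall against the total each child announced, so arithmetic slips do not count as forgetting.
2. Tabulate accuracy by position, own length and number of later long additions. Compare delays only where position and own length both match, and drop the other contrasts. Matching position or numerical value alone is insufficient.
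3. Fit logit(probability correct) = child intercept + position + session + b × own addition is long + d × later long additions, with position categorical. Here b is the own-length cost and d is forgetting. Substitute measured later solution time for a rate per second.
4. Refit without b. If d shrinks toward zero or becomes positive, masking is likely.
5. Check whether errors match running subtotals more often than equally close numbers. Competition from subtotals is a plausible but untested explanation.
6. Inspect estimates by position and session before pooling. The pattern may differ at the end of a list, and children can improve substantially on retesting.
7. Simulate power using the adjusted d, its uncertainty and the smallest sleep-related change worth detecting.

In the main project, assign each length independently, let the number of long additions vary, and counterbalance orders across sessions. This also separates preceding lengths, which the pilot cannot do. Describe d as elapsed time and interference combined.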